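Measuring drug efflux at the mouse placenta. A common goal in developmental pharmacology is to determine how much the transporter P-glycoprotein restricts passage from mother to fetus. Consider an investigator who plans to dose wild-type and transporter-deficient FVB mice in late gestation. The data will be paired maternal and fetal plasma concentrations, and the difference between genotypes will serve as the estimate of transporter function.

The conventional approach is to choose digoxin on the strength of its performance in brain, but this underestimates the placental transporter. In late-gestation FVB mice, deletion produces an approximately fortyfold increase in digoxin's maternal brain-to-plasma ratio and very little change in its fetal-to-maternal ratio. Passage around the pump through gap junctions between the placenta's two barrier layers is one possible, unproven explanation.

Paclitaxel is the appropriate probe in these animals. Deletion increases its fetal ratio by a factor of about three at day 15.5 and seven to eight at day 17.5.

The procedure begins with the controls. Wild-type pregnancies are compared with knockout or inhibitor-treated pregnancies of identical gestational age, because age affects both the response and protein binding. Knockout litters require two knockout parents, the barrier being of fetal origin.

Next, a steady concentration is established. The Taxol formulation, diluted with water to 3.51 mM paclitaxel, is infused subcutaneously for 48 hours at 1.0 µL/h. Maternal and fetal plasma are then analyzed by a method able to quantify 0.2 ng/mL, since wild-type fetal concentrations amount to a few percent of maternal values. The total ratio, R, is fetal concentration divided by maternal concentration.

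Where an unbound ratio is required, each plasma is dialyzed on its own. A 100 µL sample containing 26 nM paclitaxel is held against 350 µL of phosphate-buffered saline at 37°C for 12 hours. The unbound fraction, fu, equals buffer concentration divided by plasma concentration, and the unbound ratio is R × fu(fetal)/fu(maternal). This estimate falls short of unity even without the transporter, so activity must be inferred from the controls.

For another strain, stage or species, first validate the chosen probe at the placenta. For late-pregnant FVB mice, use paclitaxel and report its fold change against matched controls.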